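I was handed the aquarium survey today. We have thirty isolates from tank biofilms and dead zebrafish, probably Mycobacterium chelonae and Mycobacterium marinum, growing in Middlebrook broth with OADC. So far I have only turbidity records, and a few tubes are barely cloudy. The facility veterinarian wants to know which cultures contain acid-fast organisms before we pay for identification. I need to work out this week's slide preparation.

The essential step is to put my slides under UV-C after heat fixation. With heat alone, much of each smear would leave with the rinses, and I could dismiss real mycobacteria. OADC already supplies about 0.5% albumin, which becomes a good adhesive once irradiated. Cross-linking is the likely reason, though that is unproven.

I'll spread 40 µL across a centimeter-wide circle, let it dry fully and hold it at 65°C for two hours. Then it gets ten minutes in the crosslinker at about 3.5 mW/cm², bare and facing upward, before staining. I'll still treat it as viable.

I don't know our lamp, so I'll first try several exposure times in triplicate from one culture, each slide with a partner under dark paper. Haze won't prove anything, since medium alone leaves it. I'll code the slides, count 100 fields at 1,000× and take the shortest exposure that gives plenty of bright rods.

The barely cloudy tubes need their own check because UV can weaken acid-fastness. A sterile broth slide will show me what retained debris looks like.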